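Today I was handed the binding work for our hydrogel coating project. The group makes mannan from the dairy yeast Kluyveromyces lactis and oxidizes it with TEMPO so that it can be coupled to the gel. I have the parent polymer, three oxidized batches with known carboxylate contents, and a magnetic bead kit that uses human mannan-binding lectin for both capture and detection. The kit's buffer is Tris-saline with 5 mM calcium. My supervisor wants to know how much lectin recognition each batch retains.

I could run everything in the kit buffer, but that might make the batches look worse than they are. At 5 mM calcium, this lectin's binding to carboxylated mannan can be understated relative to native mannan. Going to 30 mM or more can restore part of the signal while native mannan stays put. So I need a calcium series above all.

Isn't 5 mM already plenty? At 100 ng/mL and 1.4 mmol/g, carboxylate would be just 0.14 µM. That only rules out bulk depletion, though. Local calcium association, charge screening or a change in conformation could still matter.

Here is what I will do.

1. I will make 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4, with 5, 30 and 100 mM CaCl₂, and hold each level through capture, washing and detection.
2. I will dilute all four polymers twofold from 100 ng/mL in every buffer, going well below 3 ng/mL, where the parent may still saturate.
3. Each buffer gets blanks and a control with more EDTA than calcium, which should abolish binding.
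4. At a matched, unsaturated, blank-corrected signal, I will calculate R as oxidized concentration divided by parent concentration. If R falls while the parent curve holds, some of the deficit depends on the buffer.
5. I will compare at the lowest calcium level where R plateaus, adding levels if needed, and report the whole series. Only that remaining gap is loss that calcium cannot reverse.
6. I will also try 5 mM calcium with 75 mM extra NaCl. Recovery equal to that at 30 mM would suggest general screening.

Evidence for the effect covers only one type of mannan, so I cannot assume ours behaves alike or borrow a correction factor. Before blaming any leftover gap on fragmentation, I will check molar mass by size-exclusion chromatography with light scattering. Since the coating will meet body fluids, I also want a run near 1.2 mM free calcium.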